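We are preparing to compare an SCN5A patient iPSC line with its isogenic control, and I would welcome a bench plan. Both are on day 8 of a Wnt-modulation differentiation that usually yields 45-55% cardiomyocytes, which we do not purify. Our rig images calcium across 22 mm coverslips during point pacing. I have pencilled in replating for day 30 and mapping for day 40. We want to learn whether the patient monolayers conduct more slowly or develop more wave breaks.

Bring replating forward to day 15 and keep your day 40 recording. Age at dissociation matters in its own right. From around day 20, unpurified cardiomyocytes tend to regroup into weakly linked clusters when replated, and ten days of rest does not reliably repair this. Your current dates could create slowing and wave breaks in both lines, which are the very things you hope to attribute to SCN5A.

1. Confirm coordinated beating, then replate both lines on the same differentiation day. If day 15 is awkward, stay within days 12-18. Leave some wells of each line undissociated.
2. Apply TrypLE for about 5 minutes at 37°C and disperse gently. Seed onto Matrigel-coated coverslips in RPMI/B27 plus 10 µM Y-27632.
3. Culture on those coverslips for the remaining 25 days without lifting the cells again. Conduction needs about a week to return, so even a preliminary recording should wait 10 days.
4. Pace at 60 and then 100 bpm, since some faults appear only at speed. Control sheets must capture 1:1 with unbroken wavefronts, however good their sarcomeres or connexin 43 look.
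5. At 100 bpm, take calcium traces from two equal regions at least 10 mm apart along the wave's path. Align the first peaks and calculate the correlation. Treat 0.8 or above as a provisional sign of uniformity, calibrating against your controls because noise also lowers it.
6. Plot amplitude pixel by pixel, looking for connected, branching pathways rather than islands.
7. Compare velocity and maximum capture rate between genotypes and against each line's undissociated day 40 wells. If the controls are uniform, retain abnormal patient sheets as possible phenotype.

The age boundary has narrow support and no known mechanism. With spare wells, check it in your lines by replating on days 14, 18 and 24 and mapping everything on day 40.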